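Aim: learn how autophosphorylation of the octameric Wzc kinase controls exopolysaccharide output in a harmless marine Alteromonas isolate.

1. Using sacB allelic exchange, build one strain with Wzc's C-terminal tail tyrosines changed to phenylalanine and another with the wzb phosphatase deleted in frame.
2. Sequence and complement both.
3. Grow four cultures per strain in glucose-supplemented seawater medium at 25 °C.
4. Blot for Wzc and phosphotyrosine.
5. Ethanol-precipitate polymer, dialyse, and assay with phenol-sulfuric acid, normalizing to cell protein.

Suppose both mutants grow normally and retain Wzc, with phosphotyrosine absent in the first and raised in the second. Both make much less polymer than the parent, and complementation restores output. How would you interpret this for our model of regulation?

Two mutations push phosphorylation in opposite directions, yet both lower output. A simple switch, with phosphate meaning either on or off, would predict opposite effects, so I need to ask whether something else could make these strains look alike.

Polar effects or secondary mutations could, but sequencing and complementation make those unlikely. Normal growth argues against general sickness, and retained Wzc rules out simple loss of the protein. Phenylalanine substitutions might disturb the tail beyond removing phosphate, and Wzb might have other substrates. The independent tail mutation makes Wzc the natural focus, but could that substitution alone explain the match? In these oligomers, an unphosphorylated tail binds the neighbouring kinase domain, and phosphorylation loosens the contact. If binding uses the tyrosine hydroxyl, phenylalanine would loosen it too. My supposedly unphosphorylated mutant would then behave like phosphorylated Wzc, and simple inhibition by phosphorylation would explain both strains. It would still grow normally, lack phosphotyrosine and be complemented.

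I therefore would not conclude that phosphorylation or cycling is required. I would keep the tail intact and inactivate the kinase with a Walker A lysine-to-alanine change, alone and combined with the wzb deletion, using the same blots and polymer assay. Normal or higher output in both would show that phosphorylation inhibits production. Only if they also make little polymer while retaining Wzc would cycling stay a serious candidate.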